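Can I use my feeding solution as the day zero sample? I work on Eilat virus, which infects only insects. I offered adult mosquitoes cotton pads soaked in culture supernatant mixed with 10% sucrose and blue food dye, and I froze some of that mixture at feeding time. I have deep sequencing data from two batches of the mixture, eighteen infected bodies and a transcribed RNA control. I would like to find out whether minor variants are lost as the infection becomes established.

Most people would start by calculating diversity in the feeding solution and comparing it directly with each body, and for your design that is correct.

The occasion to hesitate is when the sequenced meal contains blood. Viral RNA from such meals can show a batch-dependent surplus of rare G>U changes, probably from guanine oxidation, and their absence from the mosquitoes then looks like variant loss. You would compare the twelve substitution types across meals and bodies before trusting that input. Your mixture was supernatant, sucrose and dye, so there was no blood to cause this.

Go ahead and subsample the libraries to equal depth. Call each one separately, and use your RNA control to judge which rare calls rise above background. Compute 1 − Σp² from the allele frequencies p at each position, and average over the same positions in every sample. Then compare each mosquito with the batch it drank, listing which input variants remain detectable. Treat G>U calls just as you treat the others.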